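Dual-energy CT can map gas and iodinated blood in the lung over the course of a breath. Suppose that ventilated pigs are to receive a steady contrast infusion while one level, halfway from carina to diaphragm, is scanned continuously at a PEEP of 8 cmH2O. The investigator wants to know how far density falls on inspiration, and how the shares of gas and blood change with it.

The plane is stationary, but the lung moves caudally through it. In such pigs, density increases cranially, so arriving tissue probably masks some of the inspiratory fall. Laboratories disagree on this, so test it in a few animals. Image three adjacent 5 mm slices simultaneously during ventilation, compare mean densities within each breath phase and injury group, and track a landmark. Present the gas, blood and density changes as uncorrected fixed-plane measurements. Describe the density fall as probably conservative only if you find both denser lung cranially and caudal movement.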